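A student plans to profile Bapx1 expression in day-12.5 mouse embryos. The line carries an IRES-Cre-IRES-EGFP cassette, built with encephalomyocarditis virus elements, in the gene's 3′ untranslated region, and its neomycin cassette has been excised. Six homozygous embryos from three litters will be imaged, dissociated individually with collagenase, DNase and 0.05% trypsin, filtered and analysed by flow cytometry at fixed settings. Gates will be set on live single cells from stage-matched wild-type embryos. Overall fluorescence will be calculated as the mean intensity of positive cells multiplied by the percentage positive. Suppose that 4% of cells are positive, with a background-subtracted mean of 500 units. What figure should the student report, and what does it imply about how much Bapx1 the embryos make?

The calculation is 500 × 0.04 = 20 units, which is the EGFP signal from positive cells averaged over all live single cells analysed.

Can that stand for the amount of Bapx1? The two proteins share a transcript, so EGFP should mark cells expressing the gene, but they are translated separately. Bapx1 uses cap-dependent initiation, whereas EGFP depends on the second of two IRES elements. IRES-driven translation is often considerably weaker and varies with cell type, so there is no fixed one-to-one ratio. Dim expressing cells may also fall inside the wild-type gate, and EGFP probably outlasts the transcription factor. Fixed settings make embryos comparable with each other but supply no conversion to Bapx1. That would require direct measurement, such as a calibrated Bapx1 immunoblot, with wild types included to check whether the insertion alters expression.

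The student should report 20 arbitrary units of EGFP fluorescence (2,000 if the percentage is entered as 4), with 4% of cells detectably positive. This measures reporter output and does not establish how much Bapx1 the embryos make.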